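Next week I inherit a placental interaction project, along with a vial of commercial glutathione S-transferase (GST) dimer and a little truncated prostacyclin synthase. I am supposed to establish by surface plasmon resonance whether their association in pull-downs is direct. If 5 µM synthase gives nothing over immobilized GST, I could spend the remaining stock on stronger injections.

Ordinarily I would raise the concentration or swap partners, but intact GST misses this interaction either way. Binding appears at just 0.1–1 µM synthase once a brief pH pulse has halved the chip-bound GST signal.

So I'll pulse, restore buffer, verify the halving, and reinject across that range. Because the pulse might merely make GST sticky, I'll include a pulsed unrelated dimer and an unrelated injected protein. If both stay quiet while synthase binding rises with dose, I'll keep the hit and confirm it using a folded monomer produced another way.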